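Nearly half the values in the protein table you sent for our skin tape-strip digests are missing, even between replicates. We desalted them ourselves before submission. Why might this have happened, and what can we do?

The likeliest cause is that too little peptide reached the instrument, in amounts that varied between samples. Tape strips yield little protein, much of it keratin, so other proteins hover around the detection limit. Desalting can compound this, especially on high-capacity cartridges. Adhesive polymers suppressing the signal come next, and they can survive C18. Finally, if the runs were data-dependent, the instrument will have picked different weak peptides each time.

We can separate these using the existing files. Weak total peptide signal in the samples with most gaps suggests low recovery. Repeating peak ladders, often 44 Da apart, indicate polymer. Strong, clean runs would point to our acquisition or search, so we should first reanalyse with matching between runs, then try data-independent acquisition on any leftovers. Please send us your protocol, tape type and remaining digest.

For the next batch, pool three to five consecutive strips from matched depths. Clean up the protein with SP3 beads or S-Trap before digestion, which removes detergent and much of the polymer, and leave any final desalting to us. Include a blank tape, and trial a few samples first, splitting one extract to measure technical variation.

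For the current table, keep proteins measured in about 70% of at least one group. Avoid replacing gaps with zeros or relying on heavy imputation, as either can create false differences.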